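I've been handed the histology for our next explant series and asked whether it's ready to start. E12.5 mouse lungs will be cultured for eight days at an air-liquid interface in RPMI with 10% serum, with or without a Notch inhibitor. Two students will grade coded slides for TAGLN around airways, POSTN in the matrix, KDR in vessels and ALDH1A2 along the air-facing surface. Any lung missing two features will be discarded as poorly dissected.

Scorer bias is the obvious concern, but the slides are coded.

I'm less comfortable that the checklist describes an organ in the embryo and will be enforced on one grown outside it. Cells can remain in place while the proteins used to recognise them change. Whenever that happens, a quality filter rejects sound specimens, and careful scorers will simply agree on the wrong verdict.

Two of our four items are exposed. In lungs cultured this long, TAGLN and POSTN resemble their in vivo patterns, but KDR and ALDH1A2 don't, even without treatment. Those two failures would be enough to discard a normal lung and blame whoever dissected it. Restricting the score to the air-facing side gives no assurance, and WT1 is no substitute because it also fails. I don't know the cause, or whether the mesothelial cells are still there.

So it isn't ready. I'll replace KDR with EMCN and take the surface item out of the discard rule. Then I'll stain independent day-eight controls beside uncultured E14.5 sections, keeping only markers that reproducibly label the expected structures. The students' sheet will say that absent, patchy or misplaced ALDH1A2 doesn't by itself indicate damage, and that mesothelium is not assessable unless our controls validate the stain. Finally, I'll give them blinded controls, and revise the sheet if those come back graded abnormal.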